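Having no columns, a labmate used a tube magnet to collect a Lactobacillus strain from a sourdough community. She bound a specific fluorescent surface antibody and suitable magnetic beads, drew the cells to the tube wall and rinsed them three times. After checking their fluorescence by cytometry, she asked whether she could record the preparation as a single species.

Calling it pure would overlook other species stuck to the target. They travel to the tube wall with it, withstand rinsing and hide within fluorescent events.

Between bead binding and the magnet, she should remove any serum and digest with 0.25% trypsin-EDTA at 37 °C for 15 minutes. This can shed attached bacteria without sacrificing signal or capture. Support comes only from one strain and antibody on columns, so she should check yield against an untreated aliquot, shorten digestion if yield falls, and verify purity by plating and sequencing.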